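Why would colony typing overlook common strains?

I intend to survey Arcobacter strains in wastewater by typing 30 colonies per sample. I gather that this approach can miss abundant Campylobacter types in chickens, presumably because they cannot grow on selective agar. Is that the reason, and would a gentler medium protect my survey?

Colony data arise from two steps, growth and picking. In chicken Campylobacter, abundant types missed by dozens of picks are present on the plate, so inability to grow isn't the main explanation. Some types may simply grow better, though part of the mismatch might come from PCR. A gentler medium is thus no assured fix, and Arcobacter could be affected to a different degree.

On about five samples, compare picks with deep sequencing of a typing marker from both the wastewater and the whole plate's growth. Unless the picks agree, base your survey on the wastewater reads.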